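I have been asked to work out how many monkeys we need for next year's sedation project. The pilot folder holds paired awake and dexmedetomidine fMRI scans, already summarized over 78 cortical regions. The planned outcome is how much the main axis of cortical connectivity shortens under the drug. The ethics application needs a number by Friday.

My number depends on the standardized change in gradient range. The defaults, normalized angle at 10% density, can obscure that change with so few regions, so I could request too many animals. Before looking, I'll commit to cosine at 10%, raising density throughout if any graph is disconnected. I'll also run normalized angle at 10%, 50% and 90%. Alpha matters little and stays at 0.5. For each variant, I'll divide the mean paired difference by the differences' standard deviation and calculate sample size. Support for cosine is thin, so I'll show all four estimates.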